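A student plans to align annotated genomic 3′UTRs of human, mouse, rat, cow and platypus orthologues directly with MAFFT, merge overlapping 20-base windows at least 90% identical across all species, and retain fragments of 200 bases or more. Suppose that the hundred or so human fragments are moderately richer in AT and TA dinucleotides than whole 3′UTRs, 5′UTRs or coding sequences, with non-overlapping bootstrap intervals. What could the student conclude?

We begin with annotated 3′UTRs, so missing orthologues and truncated platypus annotations drop out. Alignment then loses rearranged segments, and the identity and length filters discard short or patchy conservation. We are left with an incomplete set of long, exceptionally conserved stretches, whose human sequences supply the counts.

Could simple repeats slip through and supply the AT and TA? They align easily, but they also expand and contract quickly. To drive our result, they would have to make up an appreciable share of fragments that stay about 90% identical over 200 bases from human to platypus. That is unlikely, and a low-complexity mask would check it cheaply.

At the counting step, we lose the distinction between base content and base order. More A and T automatically gives more AT and TA. Moving from 55% to 60% A+T raises both by roughly a fifth, enough for a moderate enrichment, so we would need observed-to-expected ratios to claim a specific dinucleotide preference.

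The student can conclude that these highly conserved fragments really are moderately richer in AT and TA than the comparison regions, and that repeat artefacts are an unlikely cause. This describes their composition without establishing selection for those dinucleotides or a regulatory function.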